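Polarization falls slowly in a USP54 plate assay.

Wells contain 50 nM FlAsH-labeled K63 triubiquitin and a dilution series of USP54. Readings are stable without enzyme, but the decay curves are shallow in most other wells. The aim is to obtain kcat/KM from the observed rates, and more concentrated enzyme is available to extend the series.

Change the label before extending the series. FlAsH impairs USP54 whatever the readout, so efficiency can read low, and more enzyme only disguises this. Prepare chains bearing TAMRA–maleimide on a lone C-terminal cysteine of the proximal ubiquitin, and remove unreacted dye. Verify by Coomassie that they are cleaved like unlabeled chains under identical conditions. Then return to the plate with 50 nM substrate and roughly 0.06–4 µM enzyme. Estimate kcat/KM from the slope of k_obs against enzyme concentration, using only the linear region. No established factor can correct the earlier curves.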